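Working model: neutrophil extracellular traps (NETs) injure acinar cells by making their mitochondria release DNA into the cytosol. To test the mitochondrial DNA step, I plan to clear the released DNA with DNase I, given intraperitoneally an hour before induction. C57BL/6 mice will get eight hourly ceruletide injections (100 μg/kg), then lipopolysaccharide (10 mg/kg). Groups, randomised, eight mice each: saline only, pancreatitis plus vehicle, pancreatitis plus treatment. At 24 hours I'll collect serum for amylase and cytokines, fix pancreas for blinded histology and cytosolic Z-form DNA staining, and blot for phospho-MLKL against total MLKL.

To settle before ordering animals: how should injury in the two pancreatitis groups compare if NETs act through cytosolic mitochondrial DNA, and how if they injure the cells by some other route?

The comparison depends on which DNA the enzyme can reach. DNase I is a protein of roughly 31 kDa that does not cross intact plasma membranes, and what cells take up goes mostly to endosomes and lysosomes. Any that escaped would meet roughly tens of micromolar monomeric actin, which inhibits it at around nanomolar concentrations, and only about 100 nM free calcium, far below what it prefers. It could enter ruptured cells, but by then the signalling you want to interrupt has happened.

Outside cells, it has millimolar calcium and direct access to the DNA backbone of NETs. Your treatment therefore removes the upstream stimulus, along with extracellular DNA from dead cells. Even reduced cytosolic Z-DNA staining and phospho-MLKL would not place mitochondrial DNA in the causal chain, since both could fall simply because the cells suffered less NET exposure.

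Timing also matters. The enzyme's activity probably lasts a few hours, whereas lipopolysaccharide arrives about eight hours after dosing and sampling comes at 24 hours. Much of the NET formation could occur after the enzyme has largely gone, so a null result would be weak evidence. Repeat dosing would improve NET clearance without giving cytosolic access.

Both hypotheses therefore predict the same result: less injury with DNase I than with vehicle, or little difference if exposure is too brief. I would not order animals for this as a test of the mitochondrial step. First expose acinar cells to preformed NETs, with and without mitochondrial DNA release blocked, for example by the VDAC oligomerisation inhibitor VBIT-4 backed by a genetic approach. Measure cytosolic mitochondrial DNA by fractionation and qPCR alongside cell death. Your model predicts that both fall, whereas another route predicts continued injury despite blocked release. In mice, favour an acinar-restricted intervention and confirm that NETs are unchanged, because systemic blockers such as cyclosporin A can also suppress NET formation.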